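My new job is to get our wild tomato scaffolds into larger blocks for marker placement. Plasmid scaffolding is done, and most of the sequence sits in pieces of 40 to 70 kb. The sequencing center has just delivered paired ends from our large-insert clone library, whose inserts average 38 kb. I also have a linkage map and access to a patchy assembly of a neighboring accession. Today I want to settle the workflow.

Scaffolds of a few tens of kilobases make me stop and compare lengths. If these clones were BACs reaching across four or more scaffolds, adjacent pieces could end up in different chains, each padded with gaps where the other's sequence belongs. Having lots of ends would not protect me. I would then need the neighboring accession to establish local order and orientation before using the clones.

These inserts are 38 kb, though, and a 38 kb clone cannot jump clean over a 40 kb scaffold. It may miss the occasional scrap, but for most of the sequence a link means adjacency. The library already works at the scale I need, so I have no reason to borrow another plant's order and risk hiding a real inversion.

I'll scaffold in the ordinary way. I will map the ends, discard those in repeats, and accept joins backed by at least two consistent clones. Then I'll place the blocks with the markers, look for conflicts in order, and make sure the summed length is reasonable for this genome.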